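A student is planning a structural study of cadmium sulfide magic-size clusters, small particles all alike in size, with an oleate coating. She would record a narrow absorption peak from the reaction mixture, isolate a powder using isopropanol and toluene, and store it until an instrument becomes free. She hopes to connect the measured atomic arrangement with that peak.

The absorption peak reports which structure is present, and these clusters have two, absorbing at 311 and 322 nm.

Question 1. Why is her first spectrum insufficient?

Her purification sometimes produces ordinary quantum dots from these clusters. Temperature alone also switches the two structures, even in powder. She could therefore measure a mixture.

Question 2. What should she do?

Because findings vary by laboratory, she should test her own powder after purification, storage and measurement, taking a spectrum immediately upon redispersing each portion. A changed ratio of 311 to 322 nm absorbance calls for trying shorter times or another temperature. New absorption beyond both peaks suggests dots, so she should try drying faster or make the clusters with phenylacetic acid instead of oleic acid.

Question 3. A classmate asks, "Will drying faster definitely get rid of the dots?"

No. Slow drying is only one suspected cause, alongside the coating and the alcohol. She should try it once, move to phenylacetic acid if dots persist, and use only powder whose spectrum remains unchanged throughout.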